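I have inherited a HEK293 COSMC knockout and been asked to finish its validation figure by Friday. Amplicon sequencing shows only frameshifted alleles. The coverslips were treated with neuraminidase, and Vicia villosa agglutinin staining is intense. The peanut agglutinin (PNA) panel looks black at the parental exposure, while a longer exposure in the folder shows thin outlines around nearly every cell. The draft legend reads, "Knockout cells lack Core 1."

Those outlines are on nearly every cell. Unedited contaminants would give me scattered bright cells, so I doubt recloning would help. Cross-reactivity is possible, but so is real Core 1. COSMC2, long taken for a pseudogene, seems to support a little C1GALT1 activity when COSMC is gone. Neither the frameshifts nor the intense Tn staining excludes that.

What I need most is a HEK293 C1GALT1 knockout to define background. I will run it beside the clone and parent by flow cytometry, all treated with neuraminidase, with no-lectin and sugar-competition tubes. Competition alone would only tell me that PNA is binding carbohydrate. Then I will calculate (clone − synthase knockout) / (parent − synthase knockout).

A reproducible excess would probably be Core 1, and losing it after a gene-specific COSMC2 knockout would implicate the backup chaperone. That explanation rests on limited lectin evidence, and my ratio will measure only binding. Actual amounts would take mass spectrometry.

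For Friday, I will show longer matched exposures and write, "Core 1 is strongly reduced. The remaining staining may reflect synthesis supported by COSMC2."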